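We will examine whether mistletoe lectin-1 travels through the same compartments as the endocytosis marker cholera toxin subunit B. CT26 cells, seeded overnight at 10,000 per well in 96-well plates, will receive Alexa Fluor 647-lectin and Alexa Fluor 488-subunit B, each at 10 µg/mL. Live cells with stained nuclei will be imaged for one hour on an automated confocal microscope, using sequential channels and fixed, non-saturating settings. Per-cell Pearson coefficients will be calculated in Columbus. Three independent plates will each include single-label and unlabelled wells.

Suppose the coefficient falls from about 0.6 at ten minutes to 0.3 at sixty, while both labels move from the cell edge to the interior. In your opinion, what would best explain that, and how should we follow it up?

During the first minutes, the lectin binds galactose-bearing surface glycoproteins and glycolipids, while subunit B binds mainly GM1. Both outline the same membrane and nearby early carriers, so they can correlate well at optical resolution without sharing a receptor. Over the hour, endosomes sort them. Subunit B typically heads towards recycling endosomes and the Golgi, whereas a lectin attached to many receptors can spread among recycling, late endosomal and other compartments.

Meanwhile, the cell is taking up a ribosome-inactivating protein at a dose that will eventually kill it. To explain the decline, however, injury would have to disrupt trafficking or cell shape within sixty minutes. The active chain must first reach the cytosol, existing trafficking proteins outlast a brief halt in translation, and apoptosis generally takes hours. Toxicity is therefore an unlikely main cause, and rounding or blebbing would be visible in the images.

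The software might also influence the coefficient, since programs differ in masking and thresholding. Yet Pearson's formula is standard, and one pipeline is applied throughout, so choosing Columbus should not halve the value over time. The more relevant feature of a whole-cell mask is that two bright rims around a dark interior correlate strongly. This could account for much of the initial 0.6, which therefore does not prove a common entry route. Labels that stayed together in internal vesicles would nevertheless remain well correlated.

The best explanation is shared location at the cell periphery followed by sorting into largely different compartments, with some residual overlap. The follow-up should be a short pulse, wash and chase, comparing each label with EEA1, Rab11, LAMP1 and a Golgi marker, and scoring the periphery and interior separately. Extending the chase to about two hours would help distinguish different destinations from different speeds along one route, while the single-label wells would show whether either ligand redirects the other.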